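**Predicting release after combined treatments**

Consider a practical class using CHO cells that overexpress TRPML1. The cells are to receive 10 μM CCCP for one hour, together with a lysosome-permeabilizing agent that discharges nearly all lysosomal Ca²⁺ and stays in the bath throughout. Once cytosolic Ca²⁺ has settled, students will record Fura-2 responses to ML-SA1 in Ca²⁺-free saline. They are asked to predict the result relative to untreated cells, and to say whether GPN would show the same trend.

Responses to GPN and ML-SA1 ordinarily rise and fall together because both draw on lysosomal Ca²⁺. An exception occurs when overexpressing cells receive this CCCP exposure alone. Their GPN response declines while their ML-SA1 peak increases, an increase thought to result from oxidative sensitization of TRPML1.

Whatever produces that larger peak, it requires Ca²⁺ to remain in the lysosomes. A channel is only a route out, and opening it more often achieves little when there is almost nothing to pass through it. Slower removal of Ca²⁺ from the cytosol is equally unable to make a large peak from negligible release.

In the class experiment, the permeabilizing agent has discharged the store before any probe is added, and its continued presence prevents refilling. The bath supplies no Ca²⁺ either. The ordinary prediction therefore applies. Students should expect a small or absent ML-SA1 response, expect the same of GPN, and carry out the recording as planned, attributing the lost signal to depletion.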